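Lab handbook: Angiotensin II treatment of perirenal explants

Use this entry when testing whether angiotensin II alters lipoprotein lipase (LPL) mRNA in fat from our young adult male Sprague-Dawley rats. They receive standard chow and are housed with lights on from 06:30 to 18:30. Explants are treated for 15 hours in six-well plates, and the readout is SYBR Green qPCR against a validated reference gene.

Take the fat at 12:30 from rats that have never been without food.

1. Begin euthanasia six hours after lights-on, and log each time. Fed rats yield responsive fat then and at lights-off, but not at lights-on or mid-dark, probably because the signaling protein phospholipase C β4 (PLCβ4) is scarcer. A convenient 09:00 start is untested and could miss the effect.
2. Put chow and water in transfer cages, because fasting also reduces PLCβ4.
3. Dissect only perirenal fat, since inguinal fat responds in reverse. Freeze a portion for troubleshooting.
4. After a fixed preincubation, give vehicle or 1 µM hormone to matched portions, so that each rat is its own control.
5. Report 2^(−ΔΔCt), where ΔΔCt is the treated-minus-vehicle difference in (LPL Ct − reference Ct). Values below one indicate suppression.
6. If nothing changes, verify timing, feeding and PLCβ4 protein, because the tissue may have been insensitive.
7. When starting a project, compare ΔΔCt from 06:30 and 12:30 dissections, because the window has been only coarsely mapped.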